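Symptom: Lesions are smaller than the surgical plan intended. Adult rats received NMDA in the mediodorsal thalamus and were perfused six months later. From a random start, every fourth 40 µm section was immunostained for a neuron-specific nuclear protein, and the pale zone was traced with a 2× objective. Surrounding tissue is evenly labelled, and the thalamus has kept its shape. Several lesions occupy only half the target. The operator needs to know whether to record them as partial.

Likely cause: The lesions really are partial.

What to rule out: Falsely small volumes arise when excitotoxic damage is traced at low power on cresyl violet. Stained glia disguise the edge of neuronal loss, so about half can go unrecorded, and more in long-surviving animals. An apparent shortfall also arises if the benchmark is a one-hour T2 scan at 7 T, which identifies successful infusions but inflates their extent some fivefold. Neither applies here. The benchmark is the anatomical target, and the stain is already selective for neurons, as NeuN is, so glia cannot pass for surviving tissue.

Action: Keep the tracings. Total the neuron-free areas, including any scar, and multiply by 0.16 mm. Add sections only if the Gundersen-Jensen coefficient of error is above 7%. Record the affected animals as having partial lesions and apply the planned inclusion criteria without scaling anything up.

Routine check: Reports on how well stains define lesions are not uniform, so view a few borders at high power to confirm that labelled neurons begin where the line was drawn.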